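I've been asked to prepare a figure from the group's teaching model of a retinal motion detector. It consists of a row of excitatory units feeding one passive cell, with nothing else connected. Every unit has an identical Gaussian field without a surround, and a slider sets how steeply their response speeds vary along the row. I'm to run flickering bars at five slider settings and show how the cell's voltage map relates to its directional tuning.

Do I need anything beyond the output cell's voltage? I would if the tuning could come from unequal field sizes, surrounds or inhibition. In simulated ganglion cells those can produce selectivity while leaving the map unremarkable, so I would have to characterize the units separately.

But the fields here are copies of one Gaussian, and there are no inhibitory connections. The slider changes only excitatory center kinetics. That is exactly the gradient a postsynaptic map picks up, and there is no second mechanism for it to overlook.

So at each setting I'll play bars perpendicular to the row, average voltage after bar onset in 20 ms bins, and run until the two halves of the data agree. The slope of peak time against position will be my measure of tilt. Separate motion runs will give me selectivity as ΣR(θ)cos(θ)/ΣR(θ), using peak response R at angle θ from the preferred direction.

I'll show the five voltage maps above a plot of selectivity against tilt. The output cell's recording is all this figure needs.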